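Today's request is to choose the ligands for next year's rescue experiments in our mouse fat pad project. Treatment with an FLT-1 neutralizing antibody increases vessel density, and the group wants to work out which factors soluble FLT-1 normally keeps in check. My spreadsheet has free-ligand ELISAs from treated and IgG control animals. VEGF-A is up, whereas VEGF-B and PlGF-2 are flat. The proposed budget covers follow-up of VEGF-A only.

Dropping two candidates assumes that the antibody would have freed them had they been bound. Ignoring turnover, each rise is about the bound pool multiplied by the fraction displaced. That fraction could be high for VEGF-A and near zero for the others despite their overlapping sites. I could be discarding the largest pool, so I need release data before approving the budget.

1. I will coat wells with recombinant FLT-1, block, and preload each ligand separately, starting with 2 ng/ml for two hours at room temperature. This order matters most, because antibody added first only tests whether binding is prevented.
2. Keeping ligand concentration fixed, I will incubate for about six hours with ligand alone, with added isotype, or with our antibody titrated around the likely fat pad exposure.
3. I will wash, apply biotinylated anti-ligand antibody and streptavidin-HRP, and make sure the bound signal is clear and unsaturated.
4. I will subtract background and compute fraction displaced = 1 − (antibody signal / isotype signal).
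5. I will check each ELISA. Spiked antibody should leave its standard curve alone. Excess receptor should push the signal toward background, leaving a free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites.

Then I can choose. A ligand that is displaced and rises earns follow-up, though its pool size is still unknown. One that is displaced but flat can take lower priority, with rapid clearance noted as an alternative to a small pool. One that resists displacement stays a candidate.

For any resistant ligand, I will budget for knockdown aimed at the soluble isoform's unique region. That also separates soluble from membrane FLT-1, which our ectodomain antibody cannot do.

Selective release rests on thin, plate-based evidence, and its extent in tissue is unknown. I will let the test of our own antibody guide the shortlist.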